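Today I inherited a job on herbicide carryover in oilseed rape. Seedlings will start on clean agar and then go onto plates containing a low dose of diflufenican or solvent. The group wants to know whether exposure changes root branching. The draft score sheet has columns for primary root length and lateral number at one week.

Diflufenican shares fluridone's target, phytoene desaturase. Arabidopsis transferred to fluridone gains laterals on its existing root, apparently through temporarily raised auxin, and makes fewer on subsequent growth. If rape behaves likewise, totals could look unchanged, new growth would show only inhibition, and I might wrongly dismiss higher density as stunting.

I cannot assume this carries over, so I will test it. I will mark tips at transfer, image daily, and log lateral counts and lengths above and below the marks against corresponding control segments, looking first at days three to four.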